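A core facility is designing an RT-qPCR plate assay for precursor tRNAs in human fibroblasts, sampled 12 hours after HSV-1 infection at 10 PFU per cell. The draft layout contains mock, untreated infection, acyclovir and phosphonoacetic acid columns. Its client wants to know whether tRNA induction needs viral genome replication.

**1. Which addition matters most?**

Add a column for nonreplicating, ICP4-deficient HSV-1, and measure viral genomes and total viral RNA across the plate.

**2. Why are two drugs insufficient?**

Both eliminate tRNA induction, making replication look necessary. The ICP4 mutant nevertheless induces at about the wild-type level.

**3. How should the new column be read?**

A negative would be inconclusive, as this mutant also expresses less viral RNA than wild type. Given the expected induction without genome amplification, tell the client that replication is not strictly required.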